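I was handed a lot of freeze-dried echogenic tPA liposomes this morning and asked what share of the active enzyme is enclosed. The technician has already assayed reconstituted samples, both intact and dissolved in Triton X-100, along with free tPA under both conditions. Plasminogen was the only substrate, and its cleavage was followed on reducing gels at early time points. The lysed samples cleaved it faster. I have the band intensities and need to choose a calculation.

I should use the ordinary comparison and report 100 × (1 − intact rate/lysed rate). First I will divide the lysed rate by the factor by which Triton changes free tPA's activity, and confirm that the initial rates scale with the amount of sample.

When would that calculation mislead me? The trouble arises with small chromogenic peptides, which tPA can cleave while still enclosed in this kind of liposome. The intact reading then includes enclosed enzyme, and I would have to block the accessible pool with PAI-1 and measure what remained.

Here, though, the only substrate was plasminogen. It is a large protein, and enclosed tPA is shielded from it. The intact rate therefore already represents accessible enzyme, and the lysed rate represents the total. An inhibitor step would only draw the same boundary again.

Liposome behavior is not consistent across labs, so I will check our own lysis gain against the free enzyme controls already in hand. Then I will send the percentage as planned, describing it as active tPA shielded by the liposomes.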